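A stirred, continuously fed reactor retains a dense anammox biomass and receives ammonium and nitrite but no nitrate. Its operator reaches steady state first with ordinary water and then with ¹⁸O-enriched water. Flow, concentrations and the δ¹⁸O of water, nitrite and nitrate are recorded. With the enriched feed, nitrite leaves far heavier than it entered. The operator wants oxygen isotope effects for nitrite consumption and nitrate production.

Outlet nitrite reflects supply, consumption and oxygen exchange with water. Let S and R be supply and consumption rates per volume, C the nitrite concentration, and k the exchange constant. Define G = δwater + εeq − δnitrite, where εeq is the abiotic equilibrium offset. At steady state,

0 ≈ S(δfeed − δnitrite) + Rε + kCG,

where ε is the overall consumption effect, positive when normal. A model that underestimates k by Δk balances the same measurements by returning

εfit ≈ ε + ΔkCG/R.

New nitrate obeys δnitrate ≈ ⅔δnitrite + ⅓δwater − E, defining the combined effect E. If nitrite moves an unmodelled fraction x towards equilibrium just before oxidation, then

Efit ≈ E − ⅔xG.

This mechanism is only one possibility, but it shows that E is vulnerable too. Both errors change with the label through G, whereas true effects cannot. Fitting the two feeds jointly would bury that dependence in a compromise.

The procedure follows. Replicate steady states at about four waters, such as unlabelled, +25, +55 and +110‰, with comparable biomass. Fit each separately at a common k, plot ε and E against δwater, and repeat across plausible k values. Pool only when neither trends, and report remaining drift as model uncertainty.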